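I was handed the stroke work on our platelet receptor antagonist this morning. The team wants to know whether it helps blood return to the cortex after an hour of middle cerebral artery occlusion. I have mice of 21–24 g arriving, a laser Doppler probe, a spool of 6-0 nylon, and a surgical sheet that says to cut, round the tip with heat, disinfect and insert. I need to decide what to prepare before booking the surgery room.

I should coat the filaments with collagen before testing the antagonist. Uncoated nylon is largely a mechanical stopper, and four-fifths or more of baseline flow may return when I remove it. Even a good compound could look useless against that control. Collagen activates platelets and should hold recovery nearer one-third, giving treatment something to reverse.

I will cut 20 mm lengths and finish blunting, marking and disinfecting first, because heat and solvents could spoil the coating. Then I will dip the ends repeatedly in 1 mg/ml fibrillar collagen, the aggregometry kind, and air-dry them. My target is about 5 µg apiece. There is no established dip count, so I need the microbalance: twenty filaments should gain about 100 µg. They must stay dry, and I will leave out heparin.

The support for this is thin, and brain thrombi have not been demonstrated directly. I will therefore first give vehicle to mice with diameter-matched coated or uncoated filaments. I want to see flow stay low throughout the hour after removal before I spend any compound.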